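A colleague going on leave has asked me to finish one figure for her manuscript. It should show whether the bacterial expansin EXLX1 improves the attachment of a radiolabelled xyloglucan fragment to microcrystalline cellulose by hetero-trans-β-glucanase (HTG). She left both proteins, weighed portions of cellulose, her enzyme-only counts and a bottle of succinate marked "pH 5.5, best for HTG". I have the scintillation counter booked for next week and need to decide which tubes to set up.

One bottle will not be enough. At HTG's optimum the expansin's effect can shrink to nothing, so two equal bars would settle little. I will also prepare pH 4.5, 6.0 and 6.8, confirming all four in mock reactions. Each needs three tubes with EXLX1, three with matched buffer, and inactivated-enzyme blanks, all stopped while incorporation is linear. The figure will show corrected rate differences alongside ratios, because slow baselines magnify ratios. I suspect 4.5 will respond most, but support for that is thin, so I will let the whole range decide.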